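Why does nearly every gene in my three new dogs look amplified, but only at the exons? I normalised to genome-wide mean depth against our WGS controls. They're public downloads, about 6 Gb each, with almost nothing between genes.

Those three downloads are almost certainly exome captures. About 6 Gb would give only 2.5x spread across a dog genome, whereas capture concentrates it on exons and leaves little between genes. Your genome-wide mean is therefore tiny, and dividing by it makes nearly every captured exon look amplified.

1. Check the SRA or ENA records for a library strategy of WXS or a selection of Hybrid Selection, and find the capture kit in the paper. Labels can be wrong, so trust the reads if they disagree.
2. Rule out RNA-seq, the other plausible explanation, by viewing a few genes in IGV. Exome coverage forms mounds that taper into the introns. RNA-seq stops sharply at splice sites, has spliced or clipped reads, and varies enormously with expression. If it is RNA-seq, drop these samples from the copy number analysis.
3. Search the BioSample records for WGS from the same dogs, or choose replacements, for example from Dog10K. This is what I would do, since it lets you keep your controls and pipeline. Look for roughly 50 to 75 Gb per dog for 20 to 30x.
4. If you need these particular dogs and they are exomes, use ExomeDepth, CNVkit or GATK gCNV with the kit's target intervals on the matching assembly. Build the baseline from unrelated dogs captured with the same kit, ideally in the same study. About ten is a reasonable start for the first two tools, while gCNV needs more. Expect calls spanning several exons to be more reliable than single exon calls, and confirm important ones independently.

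Simply renormalising to mean exon depth will not rescue the comparison with WGS controls, because capture efficiency differs from exon to exon and would still produce false gains and losses.

For future downloads, map the first million reads and check the fraction overlapping coding exons. It should be only a few percent for WGS, and far higher for exomes or RNA-seq.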